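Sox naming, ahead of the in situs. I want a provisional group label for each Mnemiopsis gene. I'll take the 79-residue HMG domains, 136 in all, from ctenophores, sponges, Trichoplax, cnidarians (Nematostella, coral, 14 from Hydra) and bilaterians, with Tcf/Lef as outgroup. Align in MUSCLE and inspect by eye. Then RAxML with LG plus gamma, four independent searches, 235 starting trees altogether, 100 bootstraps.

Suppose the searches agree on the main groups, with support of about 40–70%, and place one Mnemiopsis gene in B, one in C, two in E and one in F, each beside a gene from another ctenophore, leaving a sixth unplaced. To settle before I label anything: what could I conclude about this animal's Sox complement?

The step most likely to do more than its intended job is including the Hydra sequences. They broaden the cnidarian sampling, but divergent ones can also attract other long branches, and the distant Tcf/Lef outgroup can do the same. To change a label, though, that attraction would have to pull a ctenophore pair into the wrong group. Hydra sequences merely clustering together or wandering would mostly lower support. With Nematostella, coral, sponges and bilaterians anchoring the groups, and gamma rates accommodating some of the repeated substitution, five assignments are unlikely to rest on that artefact. I would only rerun without Hydra if one of your pairs sits among its long branches.

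Trimming to the HMG domain gives you a dependable alignment, but leaves just 79 positions, many nearly invariant. Support of 40–70% is unsurprising with so few sites and 136 sequences. Agreement between searches shows that the result isn't an accident of the starting tree, though it adds no independent evidence. Likewise, each ctenophore partner supports orthology within ctenophores without independently confirming the group, since the pair could be misplaced together. These limits would matter for claims about deep branching order, but they are acceptable for provisional names.

You could conclude that Mnemiopsis has at least six Sox genes, assuming the sixth falls clearly with Sox rather than the outgroup, with putative members of B, C, E (two) and F. The pairings suggest that those five genes predate the split from the other ctenophores concerned, including both E copies if each has its own partner. Leave the sixth unclassified, as it is evidence neither for a new group nor for the absence of one such as D. Go ahead with those labels, report the support values, and keep stable gene numbers on the probes so that any later reassignment is painless.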